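Does giving every group the same reporter make a comparison fair? Fluorescent beacons let cell biologists count an engineered RNA in living cells. At high doses they can increase that RNA, probably by slowing its decay, yet another cell line given the same dose may be unaffected.

Worm geneticists meet something similar. Certain multicopy markers almost abolish a timing mutant's early skin ridges, possibly by soaking up a regulatory factor, while marked normal worms reveal nothing amiss. In each case the reporter's side effect depends on who carries it.

Exercise.

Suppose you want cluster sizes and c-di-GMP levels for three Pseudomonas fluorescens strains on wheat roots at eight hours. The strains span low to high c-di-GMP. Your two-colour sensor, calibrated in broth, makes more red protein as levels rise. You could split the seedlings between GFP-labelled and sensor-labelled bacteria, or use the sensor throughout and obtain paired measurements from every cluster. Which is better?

Solution. This reporter also operates in different living backgrounds, so its effects needn't cancel. Red protein corresponds to beacon dose, except that the bacteria control it. The high strain corresponds to the mutant worm, for which normal controls cannot vouch.

The likely direction comes from limited experience in squid, where a sensor can shrink and loosen a high-c-di-GMP symbiont's aggregates, perhaps because expression is costly. If roots are similar, your best cluster former could rank last, and broth calibration wouldn't warn you.

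Split the seedlings, matching inoculum and imaging time. Assign most to constitutive GFP and take every size and count from them. Check each sensor strain against its GFP counterpart for area, number and compactness, highest signal first. Report root c-di-GMP only where they agree.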